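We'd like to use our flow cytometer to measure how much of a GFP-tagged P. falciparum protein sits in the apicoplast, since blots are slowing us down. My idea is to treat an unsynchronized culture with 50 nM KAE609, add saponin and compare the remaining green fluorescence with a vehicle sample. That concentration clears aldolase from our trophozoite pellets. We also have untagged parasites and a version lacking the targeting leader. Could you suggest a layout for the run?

Build the run around 1 µM KAE609. A cytometer counts trapped cytosolic GFP just as it counts apicoplast GFP, and losing aldolase does not show that your fusion has escaped. Some cytosolic protein can stay at 100 nM yet leave at 1 µM, so 50 nM risks exaggerating the apicoplast share.

Synchronize all three lines to 30–34 h in normal-sodium medium, since rings may keep their cytosol. Make sure your saponin removes aldolase only from drug-treated cells. If removal fails, investigate parasite age and the lot before increasing the drug.

Incubate each line for 2 h with vehicle, 100 nM and 1 µM. Bring saponin directly to 0.05%, rinse twice in PBS and acquire promptly, gating on a DNA stain. Subtract the untagged background, then divide mean fluorescence at 1 µM by the vehicle mean.

This concentration derives from one enzyme's isoforms, so require the leaderless line to reach background and add doses if retention hasn't flattened. Finally, image unfixed extracted parasites on poly-lysine within about 15 minutes, checking that the surviving GFP overlaps a soluble apicoplast marker.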